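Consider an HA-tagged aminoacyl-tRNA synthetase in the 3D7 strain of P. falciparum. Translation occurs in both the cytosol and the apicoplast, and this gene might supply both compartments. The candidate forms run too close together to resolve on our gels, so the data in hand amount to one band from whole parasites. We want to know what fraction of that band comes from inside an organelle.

Let f be the organellar fraction. KAE609 causes cholesterol buildup in the plasma membrane, so saponin releases some fraction e of the cytosolic synthetase. With organelles intact, pellet retention is

R = (HA/EXP2 in treated pellet)/(HA/EXP2 in vehicle pellet) = f + (1 − f)(1 − e).

The membrane protein EXP2 corrects for recovery. Thus R measures f only when e reaches one.

First, every parasite must respond. Use synchronized 30–34 h trophozoites, normal-sodium medium and saponin shown to release aldolase only with drug. Leftover aldolase calls for checking stage and lot before increasing the dose.

Second, e depends on the protein, so neither growth EC50 nor aldolase loss supplies it. Release can be partial at 100 nM but complete at 1 µM, with apicoplast and mitochondrial signals preserved.

Therefore, treat for 2 h at 0, 100 nM and 1 µM, add saponin directly to 0.05%, wash twice in PBS and blot equal parasite equivalents. Estimate f at 1 µM, checking luminal markers and remembering that membrane binding also contributes. Only one enzyme's isoforms support this dose, so seek a plateau if R is still dropping.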